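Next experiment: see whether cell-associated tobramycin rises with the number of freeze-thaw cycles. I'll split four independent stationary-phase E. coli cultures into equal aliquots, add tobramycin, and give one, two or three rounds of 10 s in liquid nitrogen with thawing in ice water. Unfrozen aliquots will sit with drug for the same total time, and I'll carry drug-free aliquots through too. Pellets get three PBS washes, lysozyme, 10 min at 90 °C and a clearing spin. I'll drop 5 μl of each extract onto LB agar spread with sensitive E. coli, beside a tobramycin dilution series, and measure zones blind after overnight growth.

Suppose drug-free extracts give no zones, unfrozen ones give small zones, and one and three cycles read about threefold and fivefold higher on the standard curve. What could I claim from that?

Tobramycin first binds to cell surfaces or enters cells, and the rest leaves with the supernatant. Three washes should make carryover small. Damaged cells could leak drug during washing, but that would shrink the increase after freezing.

Extraction then has to release the retained drug. Freezing could improve lysozyme access, but ten minutes at 90 °C disrupts membranes in every sample, making a three- to fivefold difference in release unlikely. Some cationic drug will remain with debris in the clearing spin, although equal cell inputs should make this loss broadly similar.

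Heat inactivation is a minor concern because tobramycin is very heat-stable, and any small fractional loss would be shared. At the plate, inactive drug-free extracts exclude inhibition by lysozyme or cell contents alone, while the standard curve converts zone size into concentration.

The result supports the claim that freeze-thawing increases recoverable, active, cell-associated tobramycin, by about threefold after one cycle and fivefold after three relative to time-matched unfrozen cells. It does not separate cytoplasmic from envelope-bound drug, show that the drug is in surviving cells, or establish the entry mechanism.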